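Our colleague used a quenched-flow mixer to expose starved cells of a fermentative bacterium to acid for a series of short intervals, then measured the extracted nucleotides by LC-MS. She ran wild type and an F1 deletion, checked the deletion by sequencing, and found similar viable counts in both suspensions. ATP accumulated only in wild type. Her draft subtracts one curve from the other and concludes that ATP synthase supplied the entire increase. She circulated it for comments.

The conclusion goes beyond these data. A starved F1 deletion can lose substrate-level ATP production along with its synthase, in which case the subtraction credits the synthase with every source of ATP. Sequencing establishes genotype, and colonies show recovery on growth medium. Neither shows that the cells could make ATP when they entered the mixer.

She should repeat the run with wild type and both the F1 and FO deletions, mixing portions of each starved batch with acid, plain buffer or glucose at a final 5 mM. For each delay, she should calculate the change in ATP per biomass and subtract the change with buffer.

The glucose curves must be read first. Any mutant that falls well below wild type is unusable as background. For one that responds normally, wild type minus mutant after acid provisionally estimates the ATP requiring intact synthase. A metabolically competent FO deletion can retain an acid response, which should be reported as unexplained.

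Meanwhile, the draft should say that the rise is consistent with synthase activity and that general metabolic impairment has not been excluded.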